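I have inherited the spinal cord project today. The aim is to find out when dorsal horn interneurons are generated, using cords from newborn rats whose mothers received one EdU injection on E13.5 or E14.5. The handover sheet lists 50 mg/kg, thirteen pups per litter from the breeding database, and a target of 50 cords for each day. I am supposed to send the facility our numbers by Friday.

That thirteen comes from mothers who never received EdU. Even one dose beyond about 25 mg/kg can mean fewer newborn rats, so I cannot simply divide by it. I could pad the order, but reducing exposure tackles the cause. I will specify 25 mg/kg, as neurons stay easy to see at 10 to 25 mg/kg and litters stay close to normal. The cutoff is approximate, so I will count the first deliveries against the database and inspect their cords. If pups are scarce and nuclei are bright, I will try nearer 10 mg/kg before requesting more females.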